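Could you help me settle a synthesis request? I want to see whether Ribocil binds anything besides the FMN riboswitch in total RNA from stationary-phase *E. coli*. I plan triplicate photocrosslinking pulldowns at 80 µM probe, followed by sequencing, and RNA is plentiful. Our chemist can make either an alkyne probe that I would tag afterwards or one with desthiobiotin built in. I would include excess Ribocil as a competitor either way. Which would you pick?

Pick the alkyne, and request its Ribocil-free counterpart too. The built-in version recovers the riboswitch about as well, but it can bring substantial unrelated RNA with it. Your competitor would reduce riboswitch recovery similarly for both, hiding that difference. At 100 µM without rRNA depletion, close to your dose, pretagging can even miss the target in sequencing.

Here is the plan. Give each probe, at equal concentration, 5–10 µg of refolded RNA and 30 minutes in darkness at 37 °C. Crosslink for 15 minutes at 365 nm and ethanol-precipitate. Click for an hour at 37 °C using 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM sodium ascorbate. Reprecipitate, then bind to streptavidin.

Followed in full, this should give two to three times better selectivity by RT-qPCR. You may lose half the material along the way, yet riboswitch recovery holds up at this input. Some unrelated RNA will remain, so call your hits against the Ribocil-free sample.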